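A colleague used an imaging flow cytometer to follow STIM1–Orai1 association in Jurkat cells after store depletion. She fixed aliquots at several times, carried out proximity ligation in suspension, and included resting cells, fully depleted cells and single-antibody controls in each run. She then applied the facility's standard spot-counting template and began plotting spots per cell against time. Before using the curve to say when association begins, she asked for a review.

The analysis assumes that more association must produce more spots. When STIM1 and Orai1 cluster, spots can grow while their number holds steady, so a level stretch of this curve could conceal the onset she wants to find. Some laboratories do see counts climb and others do not, for reasons that remain untested. Her own controls must settle which applies.

She should set the time course aside and examine the resting and fully depleted samples first. One intensity threshold per run, based on the single-antibody controls, should retain resting spots. The mask should neither split large objects nor reject them for size or shape. She should export count, total positive area and integrated intensity, and divide area by count for cells with spots. The measure that most consistently separates those controls across runs should be fixed as the readout before she replots.

Her cytometer's pixels may be too coarse to size small spots, so she should check an aliquot by confocal microscopy. Amplification times must also match, and the conclusion should withstand small threshold changes.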